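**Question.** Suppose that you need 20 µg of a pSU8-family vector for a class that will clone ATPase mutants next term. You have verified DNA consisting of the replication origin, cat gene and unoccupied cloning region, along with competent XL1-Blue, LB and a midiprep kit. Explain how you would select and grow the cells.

**Model answer.** The stock passes through many generations under selection, so I would ask whether a variant could outgrow the intended form. This becomes likely when the intended form is a burden. Yeast undergoing harmful chromosome shuffling, for example, probably lose out to cells that escape it.

This vector and host offer such a route. With a troublesome insert, routine chloramphenicol can enrich plasmids carrying IS10 ahead of cat, probably because struggling cells benefit from extra resistance. Those backbones are 1.3 kb larger, and selection at about 10 µg/ml reduces the risk.

Here, however, the cloning region is unoccupied. The ATPase genes arrive only next term, and the empty vector is stable under ordinary selection. I would plate transformants on 25 µg/ml chloramphenicol, grow one colony up at the same dose, and purify the plasmid normally.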